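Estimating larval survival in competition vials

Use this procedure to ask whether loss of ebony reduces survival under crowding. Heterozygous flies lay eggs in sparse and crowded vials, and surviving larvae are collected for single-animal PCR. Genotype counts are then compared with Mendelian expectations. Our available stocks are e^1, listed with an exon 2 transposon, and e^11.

1. Avoid relying on the e^1 insertion site. It can amplify at wild-type size, so miscalled mutants would appear to have died.
2. Before using e^1, amplify that site from dark homozygotes, because labs report mixed results. A normal-sized band disqualifies the assay.
3. Prefer e^11, which has a roughly 500 bp deletion and no detectable protein, despite elevated mRNA.
4. Sequence the breakpoints and place primers outside them, so that 900 bp becomes about 400 bp.
5. Require both bands from known heterozygotes, because losing the longer band inflates apparent mutant survival.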